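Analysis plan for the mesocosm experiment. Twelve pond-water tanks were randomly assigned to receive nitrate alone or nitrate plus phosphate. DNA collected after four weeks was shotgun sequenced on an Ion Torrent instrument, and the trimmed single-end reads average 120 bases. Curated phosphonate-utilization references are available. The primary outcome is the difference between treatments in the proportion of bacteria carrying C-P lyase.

We will quantify phnI, phnJ and phnM separately. Despite curation and tuned cutoffs, short reads can put phnJ around tenfold above a required partner and reverse its trend, probably through false matches. Each gene's hits per unit length will be divided by its mean copies per carrier, then by the mean hits per unit length of universal single-copy genes. A treatment effect will be declared only if all three agree in abundance, best-hit lineages and direction of change. Otherwise, we will recalculate using shared lineages and present every estimate, provisionally preferring the lower, taxonomically plausible ones.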